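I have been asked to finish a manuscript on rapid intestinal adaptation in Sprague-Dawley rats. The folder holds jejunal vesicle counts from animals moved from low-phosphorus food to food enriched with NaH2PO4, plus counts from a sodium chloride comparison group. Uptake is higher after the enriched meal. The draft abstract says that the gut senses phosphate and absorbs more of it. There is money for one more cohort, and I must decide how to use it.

That abstract overreaches, because NaH2PO4 also acidified the meal and the comparison covered only sodium. This increase has not been reproduced with pH-matched food. Reports are mixed and acidity is an unproven explanation, so my last cohort should test it. I will compare the base, the original recipe and a roughly 60:40 molar blend of dibasic and monobasic phosphate, with cations controlled, adjusting blend and base to pH 7.2 in identical water slurries. Unless the blend also raises uptake, I will name the salt and claim only a diet effect.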